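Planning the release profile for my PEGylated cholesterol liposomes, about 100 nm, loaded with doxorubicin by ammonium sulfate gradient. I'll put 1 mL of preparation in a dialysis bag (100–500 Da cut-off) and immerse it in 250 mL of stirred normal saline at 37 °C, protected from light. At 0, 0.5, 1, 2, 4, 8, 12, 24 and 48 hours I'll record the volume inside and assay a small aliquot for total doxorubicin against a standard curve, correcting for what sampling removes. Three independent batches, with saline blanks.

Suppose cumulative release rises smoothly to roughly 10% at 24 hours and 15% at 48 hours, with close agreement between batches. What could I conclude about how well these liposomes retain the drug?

I'll follow the doxorubicin from inside a liposome, where it sits largely as a sulfate aggregate. To count as released, it must dissolve, cross the bilayer and then cross the dialysis membrane, because the assay measures everything still in the bag. The 250 mL bath is an ample sink, provided the drug can reach it.

That last crossing worries me. Doxorubicin is about 544 Da, or 580 as the hydrochloride, which is above even the top of a 100–500 Da cut-off. It also stacks into dimers at these likely concentrations. Cut-offs aren't sharp, so some may seep through, but I would need free drug to clear within a few hours for this curve to track leakage, and I expect most of it to stay behind. When I sample, that freed drug is counted along with the encapsulated drug. Its accumulation in the bag could also suppress further release. Tight liposomes and very leaky ones could therefore give similar curves, and batches would agree because they share the same membrane.

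Where else could the missing 15% go? Volume changes and sampling are accounted for, but doxorubicin can adsorb to the bag or degrade over two days at 37 °C, even in darkness. Losses of several percent are plausible, which matters against so small a signal, and saline blanks would not reveal them.

So I could conclude very little about retention. Gradient-loaded liposomes may well hold their drug this tightly, but this curve would probably reflect mainly the membrane. I would switch to a cut-off of about 12–14 kDa or higher, which still retains 100 nm liposomes, and run free doxorubicin at the same concentration, ideally with empty liposomes, to confirm that it clears within hours. Assaying the bath too would check the mass balance. Only release much slower than that control would demonstrate retention.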